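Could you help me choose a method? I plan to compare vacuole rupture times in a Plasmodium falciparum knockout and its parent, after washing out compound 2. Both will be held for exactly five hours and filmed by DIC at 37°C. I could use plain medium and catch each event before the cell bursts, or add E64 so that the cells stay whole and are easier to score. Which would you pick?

Unequal arrest is the usual worry, but your matched holds take care of that. I'd look instead at the option that makes observation easier by exposing working cells to something active. Such aids can change the quantity being read while the specimen looks fine. In brain slices, recording pipettes can miss connections between neurons, possibly because nucleotides spilling from them suppress transmission.

Your equivalent of the pipette solution is E64. Besides preventing bursting, it can roughly double the wait for vacuole rupture and poration, and nobody knows why. Both lines could read late, and limited evidence suggests that a real difference could disappear.

Pick plain medium. Start recording within 4.5 minutes of washout, run a 30-minute pilot, and set your window from that. Score vacuole rupture as a sudden loss of contrast with more distinct, mobile merozoites. Not every lab sees the delay, so check in a separate E64 arm whether the knockout-minus-parent difference survives.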